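A smear holds just a drop from a blood culture bottle. When an instrument flags growth but two different stains show nothing, any organism that later appears is disproportionately likely to be a yeast. Possibly its scarce or clumped cells miss the drop altogether. If so, the stains fail together, since neither can reveal what sampling has left behind.

Exercise.

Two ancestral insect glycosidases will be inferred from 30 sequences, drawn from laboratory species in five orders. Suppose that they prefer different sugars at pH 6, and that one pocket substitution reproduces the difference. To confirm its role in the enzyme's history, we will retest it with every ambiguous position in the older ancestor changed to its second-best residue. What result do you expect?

Solution. The second test varies the method while keeping the sample, which leaves any sampling error intact. The 30 sequences correspond to the drop, and the second-best ancestor to the second stain. The substitution will probably work again, but a powerful residue can do that even if these insects acquired it separately, long after the shift. We would then feel surer of a date that is too early.

Reproducing an ancestral shift proves sufficiency and leaves timing open. A larger helping of similar species won't do, so gather homologs from early-branching members of each order and from close outgroups. Rebuild the tree and ancestors, count the residue's origins, and subsample to see whether its placement stabilises as sequences are added. No number is known to be safe. Until placement holds, write "sufficient in the reconstructed background, with timing dependent on current sampling".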